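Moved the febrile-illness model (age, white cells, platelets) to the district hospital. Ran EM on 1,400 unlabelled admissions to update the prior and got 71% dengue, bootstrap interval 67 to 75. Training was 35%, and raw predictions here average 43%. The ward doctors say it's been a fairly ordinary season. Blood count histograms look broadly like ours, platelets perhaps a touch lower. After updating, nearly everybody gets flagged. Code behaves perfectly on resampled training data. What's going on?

My best bet is that the 71% is an artefact of lower platelets among the district's non-dengue patients. EM assumes that each diagnosis looks the same at both sites, so it can only explain lower counts as more dengue. When the classes overlap heavily, a small shift is greatly amplified, so broadly similar histograms aren't enough. Your bootstrap and resampling checks can't detect this, because both leave that assumption untested. The update multiplies everyone's odds by about 4.5, so anyone above 18% now crosses a 50% threshold.

The likeliest source is case mix, such as more malaria, scrub typhus or sepsis, or admission later in the illness. That needs local recalibration or refitting, ideally including day of fever. Next is an analyser or sample handling difference, which you can measure and correct by running 30 to 40 samples at both sites. Less likely is an underconfident model, for example from heavy regularisation. Check the held-out calibration curve and recalibrate if needed, though that won't protect EM from site differences. Also restrict use to the ages covered in training.

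The quickest check is to lower the platelets in your held-out data by the observed difference, keeping dengue at 35%, and rerun EM. If it climbs towards 70%, that small shift is enough to explain your result. Then compare platelets between sites in patients unlikely to have dengue, such as elective surgical admissions. A gap there points to the laboratory, while agreement favours case mix. The hospital's dengue test positivity in this and previous seasons is also worth getting, since an ordinary season there could still exceed 35%. It can supply your prior if it's recent and those tested represent your admissions.

Whatever those checks show, take prevalence from confirmed diagnoses. Test 150 to 200 consecutive febrile admissions with NS1 or PCR plus IgM, regardless of clinical suspicion or score. That gives prevalence to within about seven or eight points and lets you refit the intercept and check the slope. Recalibrate this way in place of EM, or you will correct twice. Then choose the threshold locally, and recheck as the season changes.

Meanwhile, switch the update off and treat the raw scores as a provisional ranking that shouldn't be used to rule dengue out. Their 43% average is only a rough guess at prevalence, since it's pulled towards your training 35%, so try a range of plausible values to see whether decisions change.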